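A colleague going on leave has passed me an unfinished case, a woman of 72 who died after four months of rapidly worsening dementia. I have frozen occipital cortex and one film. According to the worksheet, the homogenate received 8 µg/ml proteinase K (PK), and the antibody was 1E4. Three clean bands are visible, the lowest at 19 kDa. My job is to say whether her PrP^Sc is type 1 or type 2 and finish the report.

My first impulse is to write type 2, since a gentle digest ought to leave fragments too long, if anything. But with 1E4 the error can run downward. At 5–10 µg/ml, type 1 can appear at 19 kDa, and its 21 kDa band takes over only above 25 µg/ml. Largely PK-sensitive abnormal PrP can look similar, as can non-CJD brain, faintly, on overexposed film. Perhaps 1E4 prefers a short fragment that more enzyme destroys, though that is unproven. A better gel would not help.

So I need to see which band lasts.

First, I'll incubate equal aliquots at 37 °C for an hour with 0, 5, 10, 25, 50 and 100 µg/ml PK. Known type 1, known type 2 and non-CJD brain will go through the same series. I'll blot everything twice, once for 1E4 and once for 3F4.

Next, I'll find the doses where type 1 reads 21 kDa, type 2 reads 19 kDa and the negative is blank. I expect 50 µg/ml and up, but the controls decide. The evidence for this shift is sparse, and our enzyme, buffer and tissue load may move the cutoff.

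Then I'll follow her band into that range. If 19 kDa holds and 3F4 sees it too, that supports type 2. If 21 kDa replaces it, that supports type 1. I'd suspect mixed types only if both held.

If her signal dies out around 25 µg/ml with nothing on 3F4, I'll assign neither and look into PK-sensitive PrP^Sc. My options are immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without PK, or thermolysin histoblotting, with non-CJD tissue for comparison. A five-step ladder on 1E4 would point me toward variably protease-sensitive prionopathy instead.

Today's report will give the 19 kDa band, the antibody and the digestion conditions, followed by "type undetermined." I won't offer even a provisional type 2, because type 1 alone could explain this film.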